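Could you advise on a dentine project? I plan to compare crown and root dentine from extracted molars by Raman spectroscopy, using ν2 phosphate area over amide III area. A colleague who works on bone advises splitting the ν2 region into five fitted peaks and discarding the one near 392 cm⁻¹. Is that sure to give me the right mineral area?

No, it isn't guaranteed, but it is a sensible plan. In bone, a shoulder at about 380–410 cm⁻¹ comes from organic matrix, and including it raises mineral-to-matrix ratios. So yes, wherever that shoulder appears, you should leave it out. It is established for bovine cortical bone and for human maxilla and femur at 633 nm, and in dentine you need to look for it. Bone also has organic signal directly under ν2, which the fit may mistake for phosphate.

Average high-resolution spectra separately for crown and root, and correct the background without anchoring inside 380–410 cm⁻¹. Examine the region around 393 cm⁻¹. If the shoulder is there, fit 375–500 cm⁻¹ with four phosphate Gaussians plus your colleague's extra one near 392 cm⁻¹, and total only the phosphate four. Run deproteinised bone through the same procedure, adjusting the baseline or fit if the extra area isn't nearly zero.

If the dentine fits are stable, use them for every tooth. Otherwise, integrate 410–460 cm⁻¹ throughout.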